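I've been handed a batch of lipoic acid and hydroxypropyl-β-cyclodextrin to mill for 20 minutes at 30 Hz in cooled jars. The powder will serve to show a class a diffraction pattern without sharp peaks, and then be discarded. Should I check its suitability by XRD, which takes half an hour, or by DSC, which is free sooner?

Both methods read the loss of crystals, and tests with one basis can mislead together. Two antibody stains can both miss a protein in tissue, for example, as each needs accessible target. Here, milling could cost about 40% of the drug while both instruments suggested a fine complex.

But that misleads me only if I infer content or inclusion. The class needs a pattern without sharp peaks, whatever has happened to the molecules, and nobody will weigh a dose.

I'll use XRD, since it measures exactly what I must show. I'll scan the milled powder beside the starting blend and use it if the sharp peaks have gone.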